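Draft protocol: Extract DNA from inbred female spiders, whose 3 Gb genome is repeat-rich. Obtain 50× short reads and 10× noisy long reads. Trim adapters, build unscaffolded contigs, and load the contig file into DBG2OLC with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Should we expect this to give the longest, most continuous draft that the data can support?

Comments: Not necessarily, because every candidate anchor is accepted on equal terms. Matching through anchors depends on their being genuine and unambiguous, and poor ones can undo the work of good ones. Here, high-depth contigs probably represent merged repeats that link unrelated long reads, while low-depth and tiny contigs offer little reliable signal. Both length and N50 may suffer. Discarding them can improve both, even when most contigs and about 40% of their bases go. Amend the protocol as follows.

1. Plot contig depth against length, and find the single-copy band formed by long contigs.
2. Keep contigs above about 300 bp and inside the band, starting from half to 1.5 times its central depth.
3. Run DBG2OLC on the filtered and original files with identical settings, using `LD 0` for each.
4. Compare N50 and total length together, checking BUSCO and read mapping before choosing.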